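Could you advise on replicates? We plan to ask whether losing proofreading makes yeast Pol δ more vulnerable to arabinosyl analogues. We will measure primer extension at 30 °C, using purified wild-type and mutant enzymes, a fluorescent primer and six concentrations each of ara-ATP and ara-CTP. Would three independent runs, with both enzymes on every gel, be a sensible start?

Before counting replicates with these drugs, I ask whether the active form will ever meet the polymerase. A compound that relies on cells to convert it can look inert however often you repeat the experiment. Living budding yeast has this difficulty with araA and araC. On defined medium lacking thiamine, adenine, uracil and leucine, it admits them but performs the first phosphorylation poorly, which human adenosine kinase plus deoxycytidine kinase corrects without a transporter.

You, however, are handing triphosphates directly to an enzyme, so there is no conversion left to fail. Go ahead with three runs, making fresh dilutions for each. Normalise extension to each enzyme's drug-free lane, and compare the half-inhibitory concentrations within runs.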